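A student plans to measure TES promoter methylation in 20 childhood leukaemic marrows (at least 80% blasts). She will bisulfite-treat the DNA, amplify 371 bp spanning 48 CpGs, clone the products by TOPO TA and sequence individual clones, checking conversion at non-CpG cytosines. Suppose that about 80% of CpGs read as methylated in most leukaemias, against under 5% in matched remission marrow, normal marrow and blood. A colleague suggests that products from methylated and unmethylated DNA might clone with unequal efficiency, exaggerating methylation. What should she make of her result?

Bisulfite converts unmethylated cytosine to uracil, which is read as thymine after PCR, while methylated cytosine remains cytosine. Products from fully methylated and unmethylated alleles therefore have the same length but differ at up to 48 of 371 positions. TOPO TA cloning joins them to the vector through their terminal A overhangs, and their ends are set by the same primers. Each clone then reports the pattern on one molecule. The methylation marks themselves are lost during PCR, so the bacteria encounter only a difference in base composition.

That difference could cause a modest cloning preference, for example if the more AT-rich insert were less stable. The question is whether it could be large enough to matter. To turn a true 5% of methylated molecules into 80% of clones, the odds would have to move from 1:19 to 4:1, a preference of about 75-fold. That is implausible for short inserts of equal length with the same ends. By comparison, a twofold preference would make a true 67% read as 80%, which would leave the interpretation unchanged.

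The controls also pass through the same procedure. Unmethylated products evidently clone well enough to make up nearly all of their clones, and any preference for methylated products would inflate their readings too. Cloning cannot favour methylated molecules that are not there. Her check of non-CpG cytosines separately guards against unconverted DNA being scored as methylated.

She should conclude that the TES promoter is densely methylated in most of these leukaemias and largely unmethylated in remission and normal samples. With at least 80% blasts, a reading near 80% fits methylation of both alleles in most leukaemic cells, with normal cells supplying some unmethylated clones. The exact percentage is approximate, as with any limited sample of clones, but the leukaemia-associated hypermethylation is real.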